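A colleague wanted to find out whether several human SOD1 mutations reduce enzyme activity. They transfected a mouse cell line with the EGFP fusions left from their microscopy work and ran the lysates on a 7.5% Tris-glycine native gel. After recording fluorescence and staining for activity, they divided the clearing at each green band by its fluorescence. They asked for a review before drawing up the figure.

These ratios could make a defective mutant look healthy. Mouse SOD1 runs too near SOD1-EGFP on this gel, contributing clearing while staying invisible in the fluorescence scan. Weakly expressed or poorly active mutants should be inflated most.

The activity experiment should be repeated with SOD1-tdTomato, calculating the same ratio with the host band excluded. Support for that tag is qualitative, so first verify that untransfected cells and an inactive fusion leave no clearing where the fusions run. The EGFP constructs remain fine for microscopy and denaturing immunoblots.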